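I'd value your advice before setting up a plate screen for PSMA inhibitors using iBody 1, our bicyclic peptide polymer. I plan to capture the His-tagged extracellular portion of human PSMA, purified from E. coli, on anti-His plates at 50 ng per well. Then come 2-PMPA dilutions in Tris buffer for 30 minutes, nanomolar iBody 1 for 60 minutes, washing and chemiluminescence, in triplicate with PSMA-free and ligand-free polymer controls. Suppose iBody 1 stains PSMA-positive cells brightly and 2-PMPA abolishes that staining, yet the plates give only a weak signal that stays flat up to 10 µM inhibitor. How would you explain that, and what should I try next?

At face value, a flat curve says that 2-PMPA doesn't compete with iBody 1, perhaps because the peptide binds away from the active site or the polymer holds on too tightly. But 2-PMPA abolishes staining on cells, so the probe's binding is sensitive to inhibitor. And 10 µM is at least several thousand times the inhibitor's Ki, with a 30-minute head start. Avidity would also give a strong signal, whereas yours is weak.

Could truncation or altered sugars have given the recombinant protein an artificial preference for binding the probe only when uninhibited? That would produce competition on the plate and none on cells, which is the reverse of what you see. Truncation itself is unlikely to matter, since the properly made extracellular portion forms an active dimer.

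The expression host is the real problem. PSMA is a heavily N-glycosylated zinc enzyme that needs those glycans to fold and become active, and ordinary E. coli doesn't add them. Your protein is very probably misfolded, with no functional pocket for 2-PMPA or proper surface for the peptide. Its His tag will still be captured, so the wells can be well coated with useless protein. The weak signal would then be background. Your PSMA-free and ligand-free polymer controls will show whether it comes from the plate or from sticking to that protein.

I would test the preparation for NAAG hydrolysis alongside an active PSMA standard, expecting little or no activity. More protein or more inhibitor won't rescue it. Switch to the extracellular portion secreted from HEK293 or insect cells, confirm that it is active and inhibited by 2-PMPA, and repeat the titration with iBody 1 near its half-maximal binding concentration.

The cell result is the one to trust. The plates are most likely failing because the bacterial PSMA is inactive, and properly folded enzyme should restore a strong, displaceable signal.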